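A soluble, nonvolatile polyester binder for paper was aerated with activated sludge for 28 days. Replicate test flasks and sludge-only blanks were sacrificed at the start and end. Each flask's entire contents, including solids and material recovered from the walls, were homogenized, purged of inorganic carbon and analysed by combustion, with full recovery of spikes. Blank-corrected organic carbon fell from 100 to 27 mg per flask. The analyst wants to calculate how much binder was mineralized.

The whole contents of each flask were burned, solids and wall deposits included, and that determines what the loss means.

After blank correction, the dosed carbon divides as follows:

C₀ = dissolved + sorbed + new biomass + mineralized.

When only filtrate is analysed, the apparent loss is C₀ − dissolved, which contains all three remaining terms. Polymer fragments that sorb late then pass for degraded material, even after a clean three-hour check, and oxygen uptake is needed to tell the difference.

Here the measured quantity is instead:

Cₜ = dissolved + sorbed + new biomass.

Moving a fragment from water to sludge or glass leaves Cₜ unchanged. The binder does not evaporate, and the spikes support complete recovery, so C₀ − Cₜ is the carbon converted to CO₂. The ordinary calculation therefore applies:

Mineralization = 100 × (100 − 27)/100 = 73%.

Report that value with its replicate spread. No additional respirometry is needed to exclude sorption. The remaining 27% may include both biomass and residues, so the result does not establish that every constituent degrades.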